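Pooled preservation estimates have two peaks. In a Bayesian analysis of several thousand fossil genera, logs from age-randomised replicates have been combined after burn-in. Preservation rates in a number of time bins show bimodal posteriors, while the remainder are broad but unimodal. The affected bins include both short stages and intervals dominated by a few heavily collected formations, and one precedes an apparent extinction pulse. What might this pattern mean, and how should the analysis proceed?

The two peaks most likely come from pooling replicates that each settled on a different value. Age randomisation moves occurrences across bin boundaries, which matters most in short stages and where a few formations supply most of the fossils, especially if their ages are drawn together. Poor mixing is the main alternative.

Plot the affected rates separately for each replicate, then rerun two contrasting replicates with new seeds. If each returns to its own peak, and the rate tracks the number of occurrences assigned to that bin, dating is responsible. If chains on identical data disagree or switch peaks only rarely, run longer and retune the preservation proposals, aiming for agreement and ESS above 200 per chain. If those chains used PyRate's Gibbs sampler with gamma variation among lineages (-mG), try dropping -mG first, accepting that this ignores lineage differences. On large datasets that combination can leave chains looking stable at different rates. Frequent switching within every chain would indicate a truly bimodal posterior.

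For a dating effect, merge stages that the data cannot resolve, tighten the ages of the dominant formations, and make sure fossils from one collection share an age. Then pool equal numbers of samples from 20 to 50 converged replicates. Report any remaining bimodality in full, since the mean may fall where there is little support.

Treat the extinction pulse as provisional, because a well-sampled interval followed by a poor one concentrates last appearances. It becomes credible if it persists under both preservation peaks, with coarser bins, and after thinning the dominant formations.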